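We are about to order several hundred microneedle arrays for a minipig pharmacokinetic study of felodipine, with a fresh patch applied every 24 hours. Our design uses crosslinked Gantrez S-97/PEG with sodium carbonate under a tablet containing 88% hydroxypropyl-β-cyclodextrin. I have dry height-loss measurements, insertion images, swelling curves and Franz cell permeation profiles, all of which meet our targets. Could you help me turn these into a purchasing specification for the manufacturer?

Confirm the needle material before you order. Beneath a tablet so rich in cyclodextrin, your gel can shed its tips into skin by 24 hours. A batch could meet every dry strength and swelling limit and still leave fragments at each patch change. The evidence is qualitative and the mechanism unproven, so settle the question with your own tablet.

1. Prepare the likely replacement. Cast an aqueous mixture of 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight. Let it dry, then crosslink it for three hours at 130 °C.
2. Insert replicate arrays of both materials into excised pig skin and leave your felodipine tablets on them for the entire 24 hours. This step matters most, and a shorter run cannot substitute because the onset of damage is unknown.
3. Include matched tablets made with glucose instead of cyclodextrin. Glucose resembles its subunits without forming inclusion complexes, which helps distinguish an excipient effect from swelling or peeling damage.
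4. On removal, put each array and its site under a microscope before wiping anything. Regard material in the pores as possible tips until you have checked the corresponding needles.
5. Record percentage loss for every replicate as 100 × needles missing tips / needles originally present.
6. Reject a hydrogel that breaks only with cyclodextrin. If the glucose group breaks too, investigate curing, swelling and handling, then repeat.
7. Compare permeation among the intact pairings, and base the animal dosing on the one you select. PVA/PVP swells much less, but that need not reduce delivery.

Do not rescue the current design by dropping cyclodextrin, since delivery of a poorly soluble drug may all but disappear. Write the mechanical and swelling limits around the chosen gel, and add a requirement for intact removal from skin after 24 hours with the specified tablet.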